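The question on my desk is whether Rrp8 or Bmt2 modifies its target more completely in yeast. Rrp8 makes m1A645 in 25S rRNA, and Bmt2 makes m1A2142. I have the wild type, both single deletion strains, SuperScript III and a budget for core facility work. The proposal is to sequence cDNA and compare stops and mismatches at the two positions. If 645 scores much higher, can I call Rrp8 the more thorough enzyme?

No, because I should expect that result even with equally thorough enzymes. When SuperScript III copies this RNA, the signal at 645 comes close to the methylated fraction, while the equally methylated 2142 gives far less. The neighbouring bases look similar, so that resemblance is no protection.

The likely explanation is that the polymerase more often gets past m1A at 2142 with the correct T. Whatever the cause, light methylation and poor detection look alike in my reads, and buying more reads will not separate them. The money should go to an independent measurement of each site.

1. I will grow the three strains under the same conditions and purify their 25S rRNA. Purity matters because tRNA would bring in its own m1A.

2. I will split each preparation, so that sequencing and liquid chromatography–mass spectrometry (LC-MS) see the same material.

3. From the sequencing, I will calculate (stops + mismatches)/(stops + all read-through reads) at each site. For now, that is a plausible lower bound on the fraction methylated.

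4. I will digest the other portions to nucleosides and quantify m1A per 25S molecule by LC-MS with an isotope-labelled standard. Digestion loses all positional information, so the wild type gives only the sum of both sites. The deletions are what make this work: without Bmt2, only 645 remains, and without Rrp8, only 2142 remains.

5. Using the two deletion preparations, I will calculate the 2142-to-645 ratio once from the sequencing signals and once from LC-MS. If those ratios disagree beyond measurement error, the sites are being detected unequally.

Until then, my progress report can say only which position gives the weaker signal. I will book the mass spectrometer and judge the two methyltransferases by the occupancies it gives.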